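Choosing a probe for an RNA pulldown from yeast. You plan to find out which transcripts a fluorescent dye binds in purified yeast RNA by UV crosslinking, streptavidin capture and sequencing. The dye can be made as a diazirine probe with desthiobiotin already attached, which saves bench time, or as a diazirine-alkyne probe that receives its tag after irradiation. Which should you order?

A pulldown collects whatever RNA becomes crosslinked to the probe, whether or not the ligand brought it there. With Ribocil probes in purified *E. coli* RNA, preinstalled desthiobiotin captures substantial unrelated RNA, and sequencing can miss the real target. Free ligand still competes away target recovery, so that control gives no warning. For a dye in yeast RNA, treat this as a risk to check.

The alternative is to crosslink the alkyne probe, ethanol-precipitate, click on desthiobiotin azide, precipitate again and capture. Run a matched dye-free probe at the same concentration as your sequencing baseline. In the Ribocil system, this complete workflow improves RT-qPCR selectivity two- to threefold, although some background remains. Handling can cost about half the material, so check recovery if RNA is scarce.

To test a pretagged design, measure two unrelated transcripts after pulldowns with the probe, its dye-free version and DMSO. Similar signals from both probes, well above DMSO, show ligand-independent background.

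For this search, order the alkyne probe and its dye-free partner.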